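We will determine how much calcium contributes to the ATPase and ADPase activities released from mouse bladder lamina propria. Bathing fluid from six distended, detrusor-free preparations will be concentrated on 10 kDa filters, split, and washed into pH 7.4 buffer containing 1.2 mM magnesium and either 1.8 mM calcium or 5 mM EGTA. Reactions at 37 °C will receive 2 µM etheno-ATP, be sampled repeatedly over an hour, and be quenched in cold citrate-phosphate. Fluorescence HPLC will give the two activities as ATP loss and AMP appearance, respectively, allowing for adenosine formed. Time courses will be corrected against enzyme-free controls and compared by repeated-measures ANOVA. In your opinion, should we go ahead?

Let's follow the enzymes first. They are concentrated and washed on a filter, where some will stick, but both halves come from the same concentrate and receive the same handling. In the EGTA arm they lose calcium, and we might worry that they lose magnesium too. EGTA strongly prefers calcium at pH 7.4, however, so as a rough estimate two thirds or more of the magnesium stays free, which should support magnesium-dependent turnover. Cold citrate-phosphate, assuming the usual acidic mixture, should stop the reaction, and the enzyme-free controls cover spontaneous hydrolysis.

Now we follow the substrate. At time zero, the ATPase sees 2 µM etheno-ATP in both arms, so ATP loss is a fair comparison. The ADPase sees essentially no substrate and must wait for the first reaction to supply it. If EGTA slows that reaction, ADP arrives later and AMP appears more slowly, even if ADP hydrolysis is entirely indifferent to calcium. We would be comparing the second activity at different, changing substrate concentrations. Allowing for adenosine recovers AMP lost downstream, but cannot correct unequal supply upstream.

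Nor must every AMP molecule come from free ADP. Pyrophosphatases of the ENPP family can cut ATP directly to AMP, and NTPDase1 can remove both phosphates while releasing little intermediate. Either could be present in this fluid. The ADP peak on the chromatogram would help us model these routes, but probably would not separate them cleanly.

I would go ahead with one change: run parallel reactions starting with 2 µM etheno-ADP in both buffers, and take ADPase activity from the initial rate of ADP loss. The etheno-ATP reactions can stay as planned for ATPase. I am confident that, without this addition, we risk mistaking calcium dependence of the first step for calcium dependence of the second.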